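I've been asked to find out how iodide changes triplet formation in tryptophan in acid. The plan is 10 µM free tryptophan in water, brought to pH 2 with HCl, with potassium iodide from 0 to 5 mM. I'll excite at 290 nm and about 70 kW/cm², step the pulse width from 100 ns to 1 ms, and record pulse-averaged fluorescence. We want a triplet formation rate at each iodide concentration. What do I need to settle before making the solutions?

The solvent needs changing first. I'd be reading triplet buildup from a fall in fluorescence, but with HCl alone at this irradiance, tryptophan's signal falls within 200–300 ns and then rises between 0.5 and 10 µs. That overlaps triplet relaxation and could hide the very thing I want iodide to change. Excitation probably lowers the pKa, turning dim cations into brighter zwitterions. Sub-millimolar buffer leaves the rise in place, whereas 40 mM HEPES makes it negligible, even so far below its normal buffering range.

Here is my order of work.

1. I'll make three iodide-free samples: one unbuffered, one with 40 mM HEPES, and one with NaCl matching the HEPES sample's ionic strength. I'll adjust each to pH 2 last.
2. I'll record all three at my highest irradiance and inspect the 0.5–10 µs region.
3. If only HEPES removes the rise, I'll keep it. If salt does too, I'll doubt the proton explanation and take whichever additive suits the titration. If all three match with no rise, I'll need buffer only if the pH won't hold.
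4. I'll use the same medium at every iodide concentration, including zero. HEPES also shrinks the initial fast decay, and I mustn't credit that to iodide.

If buffer had to stay low, I'd model both protonation forms in the ground and excited states, fix the cation and zwitterion lifetimes at 1 and 3 ns, exclude the fast decay, and check for systematic residuals. But that fit needs independently measured triplet rates, and those are my unknowns.

Is HEPES sure to work? For free tryptophan under these conditions, yes, whether or not the proton explanation is right. With iodide present I can't promise it, so I'll repeat the three-way comparison at 5 mM iodide. I'm planning the whole series in 40 mM HEPES at pH 2.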